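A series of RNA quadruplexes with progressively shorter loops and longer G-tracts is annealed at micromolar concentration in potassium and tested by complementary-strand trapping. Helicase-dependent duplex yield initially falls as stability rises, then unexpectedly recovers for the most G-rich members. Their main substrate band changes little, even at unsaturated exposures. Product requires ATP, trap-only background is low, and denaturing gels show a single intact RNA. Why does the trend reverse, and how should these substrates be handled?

Most likely, the G-richest RNAs also form intermolecular quadruplexes, favoured by short loops, long tracts and micromolar annealing. With several loading tails, these can be better helicase substrates than the very stable monomer. Duplex then comes from overlooked material in a slow band, the wells or a smear, while the main band barely changes.

Quantify each species as a fraction of the whole native lane, including wells, over a time course to see what disappears as duplex appears. Both forms give the same duplex, so measure intramolecular unfolding from loss of the monomer band, compared with trap alone. Refold at low nanomolar concentration, heating before adding potassium, and check whether the reversal goes away. If multimers persist, gel-purify the monomer in potassium, use it promptly without concentrating, and compare initial rates.

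If there are no multimers and annealing concentration makes no difference, suspect less stable, slipped folds migrating with the main band. Compare slow and snap cooling, and use RNase T1 footprinting to check the fold.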